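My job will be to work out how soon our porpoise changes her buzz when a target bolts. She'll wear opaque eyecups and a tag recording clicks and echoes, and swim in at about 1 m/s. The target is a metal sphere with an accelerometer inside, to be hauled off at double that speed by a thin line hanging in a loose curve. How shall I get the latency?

She might be suspected of watching the handler's arm, but the eyecups rule that out. What bothers me is that this stimulus has more than one beginning. When force arrives before any perceptible displacement, choosing the earliest signal means counting mechanical delay as reaction time.

That curve of line has to straighten, and the sphere will roll to face the pull. The accelerometer will see this, but her echoes will hardly differ, so she probably won't. I could add 100 ms to a response that itself takes about that long. Integrating to get position won't rescue me, because tilting mixes in gravity.

So I'll read the start from her echogram. For each trial with a clean V in target range, I'll set zero at the vertex, where closing becomes receding, and look for click intervals lengthening beyond chance in 50 ms bins. From the accelerometer I'll take pull strength: gravity removed, root mean square, over the 500 ms following the first transient.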